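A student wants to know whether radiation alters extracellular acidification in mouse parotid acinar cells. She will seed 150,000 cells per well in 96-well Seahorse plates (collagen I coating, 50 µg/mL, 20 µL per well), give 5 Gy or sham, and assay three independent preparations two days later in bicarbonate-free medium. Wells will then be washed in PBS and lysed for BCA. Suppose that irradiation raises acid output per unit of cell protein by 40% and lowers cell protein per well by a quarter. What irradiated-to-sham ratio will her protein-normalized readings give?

Start with what each well produces. An irradiated well has 0.75 times the cell protein, and each unit of that protein makes 1.4 times the acid, so its raw signal will be 1.05 times sham. Nearly the whole effect therefore emerges through normalization, which makes it worth checking what the BCA assay counts.

The collagen coating is protein too, and any that enters the lysate adds a fixed amount to both denominators, pulling the ratio down. However, 20 µL at 50 µg/mL is only 1 µg per well. As a rough estimate, 150,000 acinar cells should provide a few tens of micrograms. Taking 20 µg for sham and 15 µg for irradiated wells, and counting all the collagen, the ratio becomes 1.05 × 21/16, or 1.38. Even if poor attachment left only 5 µg in sham wells, she would get about 1.33. The background would have to equal the sham cell protein just to bring the ratio down to 1.2. In practice, some collagen will be rinsed away or remain on the plastic, and it gives relatively weak colour in BCA, so these calculations overstate its effect.

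Protein carried over from the culture medium could act in the same way, since serum is rich in it. But the cells are first changed into assay medium and then washed in PBS before lysis, which should leave little compared with the cell protein. A few coated, cell-free wells taken through the same steps would measure both backgrounds if she wants to subtract them.

She should get a protein-normalized irradiated-to-sham ratio of about 1.4, perhaps a few hundredths lower. The raw readings will look almost unchanged, at about 1.05 times sham, and dividing by the protein ratio of about 0.75 will recover the 40% increase.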